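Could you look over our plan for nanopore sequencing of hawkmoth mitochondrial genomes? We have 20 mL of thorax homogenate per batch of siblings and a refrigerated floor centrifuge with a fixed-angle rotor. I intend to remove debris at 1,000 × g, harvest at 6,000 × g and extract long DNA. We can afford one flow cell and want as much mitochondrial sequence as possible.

Your intended harvest would probably be no better than unfractionated thorax, because abundant nuclear DNA passes through the clearing step and sediments there. Treat that step as cleanup, and harvest its supernatant at 13,000 × g.

Exact forces may not transfer to your species and rotor. Divide one cleared batch among 2,000, 4,000, 6,000 and 8,000 × g, then pellet each supernatant at 13,000 × g. Measure mitochondrial and single-copy nuclear targets by qPCR in all pellets and the starting homogenate. Adopt the setting whose final pellet is most enriched while meeting your library's input requirement.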